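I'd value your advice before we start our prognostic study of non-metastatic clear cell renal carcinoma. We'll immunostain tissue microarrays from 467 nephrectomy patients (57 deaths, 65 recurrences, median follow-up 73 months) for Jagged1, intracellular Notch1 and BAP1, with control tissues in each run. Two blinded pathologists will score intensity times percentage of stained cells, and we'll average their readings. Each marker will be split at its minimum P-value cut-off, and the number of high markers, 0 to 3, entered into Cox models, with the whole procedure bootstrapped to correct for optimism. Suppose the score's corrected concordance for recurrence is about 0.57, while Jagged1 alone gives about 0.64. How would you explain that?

At first sight, Notch1 and BAP1 add nothing to Jagged1. But could the counting itself lose information? It gives every high marker the same weight and direction, so weak markers dilute a strong one. Worse, it is BAP1 loss that usually signals aggressive clear cell carcinoma. Your score gives a risk point for retaining BAP1, so a Jagged1-high, BAP1-low tumour can tie with its likely more favourable opposite. That could readily cost 0.07, although 65 recurrences make the gap imprecise.

I'd fit the markers as separate Cox terms, preferably continuous, and bootstrap the difference from Jagged1 alone. The likeliest explanation is a badly constructed score, and the other markers may still be useful.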